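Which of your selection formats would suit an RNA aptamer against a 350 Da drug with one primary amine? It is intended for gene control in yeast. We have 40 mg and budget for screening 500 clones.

I would use RNA Capture-SELEX, followed by a screen in yeast. The library is held on beads by a short complementary oligo and eluted with free drug, so the amine stays available as a likely RNA contact. The format also favours RNAs that change structure on binding, which helps with gene control.

Your 40 mg is about 114 µmol, or 114 mL at 1 mM. Twelve 0.5 mL elutions at that concentration use about 2 mg, and 500 cultures of 0.2 mL at 500 µM use about 18 mg, leaving half for pilots and retests. First check solubility, yeast toxicity and, if possible, uptake, since no aptamer can rescue a drug that stays outside the cell.

I would run it as follows:

- Start with about 1 nmol of RNA carrying 40 to 60 random positions around a docking sequence, in a buffer with cell-like potassium and 1 to 2 mM magnesium.
- Allow 8 to 12 rounds, lowering the drug from 1 mM towards 50 µM once its eluate clearly exceeds a buffer-only elution. Keep PCR cycles low and freeze every round.
- Sequence the pools and clone the earliest clearly enriched ones into the 5′ UTR of a GFP reporter with an mCherry reference. Keep AUGs out of the fixed regions.
- Screen about 350 clones with and without drug, saving 150 for variants of the best hits. If you have a sorter, sort for expression and then switching first, so that fewer wells go to duds.

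Conventional selection with the drug coupled through its amine to NHS-activated Sepharose is the fallback if capture shows no enrichment by round 12. It is also useful if the drug is too insoluble for efficient elution. However, coupling removes the positive charge and can use several milligrams, so counterselect on blocked resin and confirm binding to free drug. A column can also retain strong regulators that capture loses because they fold away their docking sequence, but these may be too rare to justify splitting your 500 clones.

Expect first hits of around two- to threefold, which stem optimisation or tandem copies can often improve.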